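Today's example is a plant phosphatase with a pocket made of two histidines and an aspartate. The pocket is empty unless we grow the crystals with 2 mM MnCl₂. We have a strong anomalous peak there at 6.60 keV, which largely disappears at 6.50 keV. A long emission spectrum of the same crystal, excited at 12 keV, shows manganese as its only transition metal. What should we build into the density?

We should build manganese, and I want you to see why the simple answer is safe here.

Histidine and carboxylate ligands generally hold zinc more tightly than manganese. Zinc can arrive with reagents, labware or the protein itself, so a pocket that fills only with MnCl₂ can still contain mostly zinc. The manganese edge would not warn you, because even an equal mixture gives roughly a threefold jump there. Whenever zinc appears in the spectrum, or nobody has looked, you need to compare the site at 9.60 and 9.70 keV too.

But look at what we were given. A 12 keV beam lies above the zinc edge, so enough zinc to fill much of this pocket would have fluoresced. This very crystal, with a long exposure, showed only manganese. There is no competitor to locate.

The spectrum tells us which metal is available, and the jump places it in the pocket. So model manganese, refine its occupancy, check its distances and B-factor against its ligands, and report the spectrum with the structure.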